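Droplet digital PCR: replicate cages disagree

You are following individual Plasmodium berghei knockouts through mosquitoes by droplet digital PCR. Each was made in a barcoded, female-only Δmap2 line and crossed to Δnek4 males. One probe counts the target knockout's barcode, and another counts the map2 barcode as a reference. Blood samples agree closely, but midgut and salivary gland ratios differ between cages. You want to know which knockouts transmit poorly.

Likely cause: The reference itself may be dropping out. A mutation that sterilizes males can also matter after fertilization. Expect Δmap2 to supply half the barcode copies in blood, but a smaller, erratic fraction in oocysts and sporozoites. Faulty sporozoite development is suspected. Dividing by this shrinking reference makes targets look fitter than they are.

Check: Confirm that every mutant carries exactly one copy of each barcode. Using Poisson-corrected concentrations, calculate background/(background + target) for each cage and tissue, including a cross whose target is known to be neutral. Inheritance predicts 50% throughout, and your blood replicates show how much scatter to allow. A fall or wider spread confined to mosquitoes implicates the line, so do not assume the droplets failed.

Remedy: Rebuild in Δhap2 and repeat the check through to glands before scaling up. Evidence for this preference is limited, which makes your pilot necessary. Treat existing calls as provisional until clonal knockouts confirm them, because switching reference probes cannot undo a genetic interaction with Δmap2.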